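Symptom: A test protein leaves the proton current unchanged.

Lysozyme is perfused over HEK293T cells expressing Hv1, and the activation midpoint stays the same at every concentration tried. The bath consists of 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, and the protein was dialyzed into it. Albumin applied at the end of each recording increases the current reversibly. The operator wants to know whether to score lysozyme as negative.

False negatives are a concern when the bath contains EGTA or EDTA, because either can shift Hv1 activation by roughly −40 mV in these cells and leave a protein no room to act. This bath contains neither, and the protein is in the same solution. The albumin response also confirms that gating can still be enhanced. Take the result at face value. Score lysozyme as not activating Hv1 over the tested range, report the midpoint change with its confidence interval, and continue to the next sample.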